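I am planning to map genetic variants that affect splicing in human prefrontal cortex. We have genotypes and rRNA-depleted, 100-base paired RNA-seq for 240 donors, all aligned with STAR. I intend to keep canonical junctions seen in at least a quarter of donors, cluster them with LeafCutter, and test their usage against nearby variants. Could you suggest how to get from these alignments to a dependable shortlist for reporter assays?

Screen the junctions before clustering. Your libraries are rich in intronic repeats, and a variant within one can make STAR split an unspliced read between neighboring copies. That invented intron may be canonical, recur across donors and track genotype, mimicking the association you want.

Run EASTR on every sample. It flags junctions by similarity between their splice-site flanks and by genomic copy number. Remove the supporting alignments, then recount, cluster and test. Flagged junctions are only probable artifacts, so check that they are mostly unannotated and score poorly in SpliceAI.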